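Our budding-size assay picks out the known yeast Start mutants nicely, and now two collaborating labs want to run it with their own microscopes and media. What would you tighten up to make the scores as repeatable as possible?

I'd have every lab score mutants relative to a wild type grown and imaged in the same run, since ratios travel much better than absolute volumes. Then tighten these, in order:

1. Standardise the cultures. Agree on a medium recipe, carbon source and temperature, and keep cells in log phase for at least ten doublings, harvesting below an OD600 of about 0.5. Check density by counting once, since spectrophotometers differ.

2. Send everyone the same frozen wild type, whi5 and cln3 stocks to include in each run.

3. Define the measurement, for example daughter volume at first visible bud, excluding the bud, with frames every three minutes. Record birth time and volume too, and call Start mutants on G1 minutes minus wild type at matched birth size. Slower growth alone lowers budding size, while this timing changes little at doubling times of roughly 85 to 125 minutes. Check that wild-type curves of duration against birth size coincide across your media.

4. Share one version of the analysis, with annotated example images. Calibrate pixel size with a stage micrometer and agree on the focal plane, because a 3% diameter error becomes about 9% in volume.

5. Use three independent cultures on different days, with around 100 cells each, and treat each culture's score as the replicate.

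Before collecting real data, have all three labs score the same blinded panel, including a subtle mutant, and use it to set acceptable control ranges. If scores disagree, analyse each other's images first, then swap medium. If they must use different recipes, keep one shared reference condition, because nutrients can change a mutant's effect even after normalisation.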